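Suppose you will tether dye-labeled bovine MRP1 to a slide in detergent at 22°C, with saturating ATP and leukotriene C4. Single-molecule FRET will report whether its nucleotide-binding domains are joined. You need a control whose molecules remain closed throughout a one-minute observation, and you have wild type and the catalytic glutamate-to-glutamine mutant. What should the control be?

The usual choice is the mutant, but under these conditions it reopens after roughly 30 seconds on average, just as wild type does.

Question 1: Why would a quick look miss this?

Both proteins close again within seconds, so brief traces look mostly closed. That reveals how populated the state is without revealing its duration.

Question 2: What should you record?

Image untrapped wild type, the mutant, and wild type with 1 mM orthovanadate, keeping 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 in each. Photostabilized dyes, reduced laser power and 300 ms frames give around 100 seconds. Compare closed occupancy and dwell time, correcting dwells for separately measured bleaching.

Question 3: Can you simply switch to vanadate?

No. It increases MRP1's closed occupancy, but whether it lengthens each closure is unsettled. Adopt it only if the sample is mostly closed and its dwells clearly exceed untrapped wild type's and cover your minute. Use the mutant only to locate the closed FRET peak.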